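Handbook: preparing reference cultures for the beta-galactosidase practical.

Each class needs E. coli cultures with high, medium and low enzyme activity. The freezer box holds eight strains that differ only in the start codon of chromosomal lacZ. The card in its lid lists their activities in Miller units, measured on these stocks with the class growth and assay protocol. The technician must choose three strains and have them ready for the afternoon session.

1. Read the source of the card's values. Codon rankings can change when borrowed from another gene, even with matching upstream DNA. These came from lacZ in these strains, so they apply directly and no library is needed.
2. Choose three well-separated activities from the card, so that pipetting error will not hide the differences.
3. Grow the strains by the class protocol, because the listed activities refer to those conditions.
4. Record cell density and label the cultures high, medium and low. Students need the density to calculate Miller units.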